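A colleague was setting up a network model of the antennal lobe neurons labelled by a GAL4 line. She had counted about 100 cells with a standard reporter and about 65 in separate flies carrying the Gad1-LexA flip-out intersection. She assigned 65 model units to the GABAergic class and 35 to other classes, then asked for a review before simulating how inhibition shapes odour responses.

Stain the parent genotype for GABA before fixing those assignments. In each brain, divide cells positive for both reporter and GABA by all reporter-positive cells, and build the model from that fraction and its spread.

The 65:35 split assumes that every intersection cell belongs to the counted hundred. With a different genotype and reporter, many may lie outside it, so the model could exaggerate inhibition and omit other neurons. No general correction factor is known. Until the staining is scored, treat the GABAergic share as unknown and simulate a broad range.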